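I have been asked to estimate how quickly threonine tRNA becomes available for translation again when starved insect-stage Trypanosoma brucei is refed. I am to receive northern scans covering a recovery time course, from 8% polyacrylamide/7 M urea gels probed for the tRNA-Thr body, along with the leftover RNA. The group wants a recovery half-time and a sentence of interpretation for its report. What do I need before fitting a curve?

I need band identities. Here, CCA-less tRNA-Thr runs above the intact form despite being three nucleotides shorter, so labelling by size would turn recovery into decline. Timing cannot identify the bands. I will deacylate leftover RNA, ligate an adapter using a CCA-dependent splint, and compare with unligated RNA. The band that shifts is tailed.

With that confirmed, we can safely write that the tailless form migrates more slowly, probably owing to tail loss. Saying that refolding causes this would overreach. I will then fit lower/(upper + lower) against time.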